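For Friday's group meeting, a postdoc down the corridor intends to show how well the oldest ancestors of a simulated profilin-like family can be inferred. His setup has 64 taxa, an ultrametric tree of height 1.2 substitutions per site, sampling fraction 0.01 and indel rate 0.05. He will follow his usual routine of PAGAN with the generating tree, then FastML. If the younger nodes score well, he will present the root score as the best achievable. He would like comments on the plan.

That root score would be too low to call the best achievable, and good younger nodes would hide the problem. In divergent, indel-rich, star-like simulations like his, the true guide tree worsens PAGAN's near-root ancestors while improving almost all the others. Clustal Omega behaves the same way. The cause is unsettled, but the loss remains even when reconstruction uses the true tree, branch lengths and substitution model. I recommend the following revisions, of which the first two matter most.

1. Make MAFFT L-INS-i the main aligner, since profilin has one domain. E-INS-i is the counterpart for several domains. These modes recover the deepest ancestors better than PAGAN or PRANK.
2. If PAGAN stays in the talk, run it twice. Take near-root ancestors from the alignment made without the tree, and other ancestors from the one made with it, because withholding the tree costs accuracy away from the root. Treat Clustal Omega likewise.
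3. If he adds PRANK, give it the tree. That helps at all depths and is worth about ten percentage points near the root.
4. Leave out default FSA. It spreads residues over long, sparse alignments, and the resulting ancestors contain many spurious residues.
5. Keep each alignment unedited. Run FastML marginal reconstruction on the generating phylogeny, with maximum-likelihood indels and a nongap probability cut-off of 0.50. Using the same phylogeny each time ensures that differences come from the alignment.
6. Score against the stored ancestors separately at each depth, since an average over the tree would bury the near-root loss. With MAFFT, he should expect roughly a fifth of near-root positions to be wrong, and more at intermediate depths.

On Friday, he should present the L-INS-i reconstruction as his main estimate of the oldest ancestors, with the two PAGAN runs labelled separately beside it.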